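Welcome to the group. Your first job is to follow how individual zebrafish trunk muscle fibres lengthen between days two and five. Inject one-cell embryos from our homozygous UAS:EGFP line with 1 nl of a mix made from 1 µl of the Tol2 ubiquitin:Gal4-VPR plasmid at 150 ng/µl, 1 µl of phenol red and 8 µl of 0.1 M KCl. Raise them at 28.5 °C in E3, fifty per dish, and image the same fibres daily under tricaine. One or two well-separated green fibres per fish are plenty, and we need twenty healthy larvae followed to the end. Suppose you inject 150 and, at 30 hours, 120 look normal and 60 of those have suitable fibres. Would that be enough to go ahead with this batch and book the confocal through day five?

I need twenty of sixty, so I can lose two thirds of the selected fish. What could take that many by day five?

The mix is a tenfold dilution, giving 15 pg of plasmid per embryo. Much more DNA would label more cells but crowd the fibres and risk toxicity from a strong activator like Gal4-VPR. Much less would leave most fish blank. With 80% looking normal and half of those suitably labelled, this dose seems to sit in the useful range. Expression will continue after 30 hours, so some bright fibres could deteriorate later, but sparse labelling in normal embryos gives me no reason to predict wholesale loss.

There is no transposase in the mix, so the plasmid will mostly remain unintegrated. That would matter for making a line or following dividing cells. Differentiated muscle fibres do not divide, however, and EGFP is stable, so the label should last three more days of imaging. UAS silencing could reduce the number of green cells, but I am selecting fish that already express. Additional fibres might light up, though somite number and position should let me recognise one or two well-separated originals.

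Frequent imaging would make tracking easier at the cost of more anaesthesia, handling and light. One brief session daily is mild, and the fibres stay in their myotomes between sessions. Fifty per dish at 28.5 °C is routine, and the yolk supports larvae through day five. Pigment may obscure some fibres, but much of the trunk stays accessible. Even assuming a harsh 20% loss on each of four successive days, I would have about 24 left.

I am fairly confident this batch is enough, so I would go ahead and book the confocal through day five. From the first session I would keep each larva in its own numbered well, so every fibre can be matched to its earlier images.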